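A signal that responds to several things overstates any one of them, and need not even follow its trend.

Consider estimating HIV particle release from the viral protein in culture fluid. Blocking the protein's attachment to membranes ought to lower the reading, since particles cannot form. It can rise instead, probably because unassembled protein gets out and is counted too. Predicting the target is therefore different from predicting the total.

**Exercise**

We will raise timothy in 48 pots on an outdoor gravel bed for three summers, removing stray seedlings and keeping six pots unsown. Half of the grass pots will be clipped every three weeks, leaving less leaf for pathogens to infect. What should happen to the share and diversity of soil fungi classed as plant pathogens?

**Solution**

The biological argument concerns one part of what is counted. The remaining parts can respond independently and overwhelm it.

Timothy's pathogens are like the particles, and parasites of other plants are like the loose protein. Pots left outside so long readily acquire moss, so the share may exaggerate pressure on timothy. Its direction cannot be safely predicted. Even a fall would not confirm the leaf argument, and diversity could rise merely because one dominant fungus declines.

A clipping effect can come mostly from a single taxon such as Eocronartium, which probably lives on the moss, though the evidence is thin. Seedling removal spares that host, and absence from unsown pots proves little because their microclimate differs.

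Before explaining any change, split it by taxon and look up the main contributors' hosts. Recalculate both share and diversity without the dominant taxon and any specialists on other plants. Report both sets of results, and test the suspected host by sequencing moss and timothy separately.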